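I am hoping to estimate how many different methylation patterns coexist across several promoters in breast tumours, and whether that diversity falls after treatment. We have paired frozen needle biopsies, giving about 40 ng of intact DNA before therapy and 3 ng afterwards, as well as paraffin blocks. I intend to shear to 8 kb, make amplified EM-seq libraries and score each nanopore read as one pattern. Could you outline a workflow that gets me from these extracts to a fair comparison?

Your diversity estimate depends on how many original molecules reach PCR intact. If few do, the 3 ng samples will look uniform simply because you keep reading copies. The routine denaturation before deamination, 85 °C in 20% formamide, makes this worse, probably by breaking long strands. One break between adapters removes a template, however many cycles you add. I would therefore use about 67% formamide at 80 °C for every biopsy. The added solvent more than offsets the lower temperature.

1. Use the frozen material. Formalin-fixed DNA is usually too fragmented, and gentler denaturation will not repair it.
2. Add unmethylated control DNA, shear, attach adapters and complete TET2/BGT protection.
3. Bead-purify into 6.6 µL. Should your eluate be larger, concentrate all of it rather than taking a portion.
4. Add 13.4 µL formamide, heat the 20 µL mixture at 80 °C for 10 minutes, and chill without delay.
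5. Build the 100 µL deamination reaction directly on this mixture. APOBEC remains effective at the final 13.4% formamide, so no cleanup is needed beforehand.
6. After deamination, purify and amplify with KOD One or another uracil-tolerant, long-range enzyme.
7. Deplete short products using 0.82–0.9 volumes of ProNex beads, then sequence. An N50 of roughly 5 kb is reasonable.
8. Confirm conversion in the control, since missed cytosines inflate methylation and create false patterns. Compare with short-read data if you have any.
9. Remove duplicates, keep reads spanning each promoter, and subsample each biopsy pair to equal numbers of unique molecules before scoring diversity.

The evidence for better complexity is still thin, and the recipe is not a proven optimum. Before committing biopsies, divide some expendable DNA between the two denaturations at 3 ng each, keeping PCR cycles the same. This is especially important if your enzyme formulation differs or your reaction is smaller. Assess duplicates and CpG coverage at matched depth, because raw output can dip even when a library contains more distinct molecules.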